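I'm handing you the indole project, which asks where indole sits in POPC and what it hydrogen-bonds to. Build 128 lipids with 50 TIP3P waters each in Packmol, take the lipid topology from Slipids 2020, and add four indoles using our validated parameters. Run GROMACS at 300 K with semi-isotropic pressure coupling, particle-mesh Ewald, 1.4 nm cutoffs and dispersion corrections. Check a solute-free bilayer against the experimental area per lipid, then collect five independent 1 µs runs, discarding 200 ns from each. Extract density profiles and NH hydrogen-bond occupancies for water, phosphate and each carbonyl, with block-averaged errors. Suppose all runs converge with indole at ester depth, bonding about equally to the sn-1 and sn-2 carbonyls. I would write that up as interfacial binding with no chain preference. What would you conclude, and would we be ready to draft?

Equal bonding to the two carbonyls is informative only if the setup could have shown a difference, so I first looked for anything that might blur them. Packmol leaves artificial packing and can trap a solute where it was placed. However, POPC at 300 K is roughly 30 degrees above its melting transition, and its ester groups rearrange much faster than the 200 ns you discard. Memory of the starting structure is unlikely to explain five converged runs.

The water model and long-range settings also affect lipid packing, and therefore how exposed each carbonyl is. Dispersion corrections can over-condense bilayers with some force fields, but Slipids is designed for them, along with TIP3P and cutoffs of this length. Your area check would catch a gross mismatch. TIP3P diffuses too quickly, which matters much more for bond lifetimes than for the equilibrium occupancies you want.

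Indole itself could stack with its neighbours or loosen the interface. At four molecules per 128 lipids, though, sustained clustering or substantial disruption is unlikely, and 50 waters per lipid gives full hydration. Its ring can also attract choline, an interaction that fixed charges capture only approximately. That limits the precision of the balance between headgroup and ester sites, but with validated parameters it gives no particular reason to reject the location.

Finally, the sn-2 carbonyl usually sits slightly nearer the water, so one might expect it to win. A tie could mean that indole is indifferent to that offset, or that the simulated bilayer lacks it. Nothing in the protocol tells us which, but Slipids 2020 has been found in simulation experiments to place both POPC esters at about the same depth and distorts the upper sn-1 chain, despite a good area per lipid. The original parameters keep sn-1 deeper. This rests on limited evidence from pure bilayers, so it makes your equal occupancies suspect without proving them wrong.

I would postpone the draft and work in two stages. First, equilibrate solute-free bilayers with each version and collect 200 ns at 300 K, keeping particle-mesh Ewald, 1.4 nm cutoffs and dispersion corrections. Subtract the sn-1 ester's mean distance from the bilayer centre from that of sn-2, which should leave a positive value beyond its block-averaged error. From the same trajectories, compare upper-chain C–H order parameters with NMR values, looking for spurious differences above 0.02 between the two hydrogens on C2 or C3 of sn-1.

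Second, provided the original version shows the expected offset, repeat the five 1 µs indole runs with it, again discarding 200 ns each, and compare occupancies carbonyl by carbonyl. If the tie survives, we can write up interfacial binding with no resolved chain preference. Otherwise we should favour the original version's result and report the dependence on parameters.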